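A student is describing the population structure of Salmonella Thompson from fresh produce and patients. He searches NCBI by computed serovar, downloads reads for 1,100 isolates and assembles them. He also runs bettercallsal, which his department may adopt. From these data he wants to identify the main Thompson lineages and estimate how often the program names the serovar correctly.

First rerun SeqSero2 on every assembly. The reason follows from how the collection was formed.

A stored call is the output of one pipeline, and another run of the same program can disagree. Filtering on that call admits everything the pipeline named Thompson, including any relative it repeatedly misnamed.

Let f be the fraction misnamed, and e the rate at which bettercallsal miscalls true Thompson. If it recognises the intruders, its apparent error is f + (1 − f)e. Whenever f exceeds e, most apparent errors therefore belong to the labels. The fraction of stored calls contradicted locally gives a provisional f. It may be several percent, though evidence across serovars is lacking.

Disagreement cannot show which run is right. Antigens define serovars, so build a tree of the disputed locus (fliC, fljB or rfb) with confirmed references and undisputed isolates. A separate population should also differ elsewhere, so cluster cgMLST profiles and, separately, gene content. Relabel when both kinds of evidence support the local calls, leaving groups supported only by genome similarity unresolved.

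A cgMLST label merely copies the nearest reference's name, so its saying Thompson cannot overturn that conclusion.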